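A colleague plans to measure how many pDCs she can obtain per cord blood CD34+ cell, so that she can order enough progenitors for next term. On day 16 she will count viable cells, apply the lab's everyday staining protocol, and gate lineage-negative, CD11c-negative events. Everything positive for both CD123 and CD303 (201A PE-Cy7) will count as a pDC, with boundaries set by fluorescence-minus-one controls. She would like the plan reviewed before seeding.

The detail that stands out is that her gate accepts CD123-intermediate cells along with CD123-high ones. In 16-day cord blood cultures, CD303 on the intermediate population is largely nonspecific unless blocking is thorough, so she would overestimate her yield. CD64 on those cells probably catches the antibody by its Fc region or cyanine dye. Her CD303 control will look clean because it contains none of that antibody. Any routine Fc blocker in her protocol might also leave the staining untouched, though that rests only on anecdote and she can test it as follows.

First, she should divide one harvest five ways: no block, the everyday block, human IgG only, TruStain FcX only, and IgG with TruStain.

Second, she should give the combined tube 2.5 µL of each reagent in 50 µL altogether, leave it for 15 minutes at room temperature, and add the panel without washing. Her IgG needs titrating, since stocks are not alike.

Third, and most important, she should compare CD303 within each CD123 population. Either reagent lowers the intermediate signal, and together they almost remove it while the high cells stay positive.

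Fourth, if the intermediate signal remains, she should try IgG with True-Stain Monocyte Blocker and measure CLEC4C mRNA in sorted cells before counting them.

Fifth, if it falls selectively, she can begin by counting only CD123-high cells that retain CD303. Yield per progenitor is their fraction of live cells, multiplied by viable cells harvested and divided by CD34+ cells seeded.

Will this certainly give the true yield? It won't, because that counting rule is unvalidated and misses a few cells that respond through TLR9, as well as probable precursors. That is no reason to count nonspecific staining. On seeing selective loss, she should adopt the block responsible, score the affected cells as CD303-negative, and base her order on the corrected yield.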